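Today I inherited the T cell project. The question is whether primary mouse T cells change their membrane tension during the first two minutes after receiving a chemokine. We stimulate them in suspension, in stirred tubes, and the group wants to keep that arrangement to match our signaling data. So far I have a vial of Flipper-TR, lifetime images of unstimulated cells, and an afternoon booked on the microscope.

The natural first move is to add chemokine, put a drop on glass and image as fast as possible. But floating cells drift, and settling them and collecting photons would use up my two minutes. I could end up measuring recovered cells and calling them unresponsive.

I can let fixation set the time point instead. It sounds wrong for a reversible lipid probe, yet Flipper-TR differences can outlast paraformaldehyde treatment when the dye goes in beforehand, with stretched cells still reading higher. What I must control most tightly is the interval between stimulus and fixative.

First I'll incubate live cells with 1 µM probe for 40 minutes at 37 °C. With fixative tubes already laid out, I'll take an untreated aliquot, add chemokine, and sample at thirty seconds, one minute and two minutes. I'll take a recovery sample at ten minutes and move it later if necessary. Each goes straight into paraformaldehyde at 4% final for 15 minutes at room temperature, followed by two rinses.

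The evidence behind this is slim and doesn't cover T cells, so I need my own positive control. I'll put stained cells into normal and half-strength PBS, roughly 274 and 137 mOsm, and fix them identically before the swelling subsides, holding each buffer's strength steady.

Everything then settles onto poly-L-lysine glass. I'll focus on cell equators and keep the wait after fixation equal. For each cell I'll fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), record the component with most photons, usually the longer, and check the map for patches.

If swollen cells don't exceed isotonic ones, I can't interpret a flat time course and must fix faster or find a way to image live. If they do, I'll report changes from the fixed untreated sample and see whether they fade. I won't apply a live-cell tension calibration, and I'll note that signaling could also shift lifetime through lipid composition.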